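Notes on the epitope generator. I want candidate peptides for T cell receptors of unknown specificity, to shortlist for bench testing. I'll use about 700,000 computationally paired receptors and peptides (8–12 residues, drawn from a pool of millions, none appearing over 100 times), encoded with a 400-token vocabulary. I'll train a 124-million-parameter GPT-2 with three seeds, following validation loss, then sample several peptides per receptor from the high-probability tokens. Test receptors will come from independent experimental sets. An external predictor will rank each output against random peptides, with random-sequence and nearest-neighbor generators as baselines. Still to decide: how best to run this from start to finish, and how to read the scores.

A model this large could memorize short peptides, so it is worth asking whether it would simply repeat them. Your cap means that no peptide exceeds about 0.014% of the pairs, and there must be at least 7,000 distinct peptides, probably far more. Collapse onto a few favourites is therefore unlikely, particularly with validation-based stopping. Some recall will occur, but a training peptide assigned to the right new receptor is still a useful candidate, and your nearest-neighbor baseline measures what lookup alone achieves.

The more important limit is that both the labels and the evaluation come from predictors. If they share preferences, such as hydrophobic residues or common HLA anchors, outputs could beat random peptides for almost any receptor. That could account for much of the gain over random sequences, although less of any gain over nearest neighbors. Rescoring the same outputs against shuffled receptors will measure it cheaply.

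I would go ahead with the design. Deduplicate, split by receptor similarity cluster, and remove close matches to the test receptors, checking the predictors' training sets too where possible. Fit the tokenizer on training data, compute loss on the peptide tokens, and keep each seed's best validation checkpoint. Tune sampling on validation receptors, starting around a top-p of 0.9, and retain valid 8–12-residue outputs. Give each baseline the same number of candidates, and rank everything against one length-matched background from your pool. Report diversity, the fraction of exact training matches, and scores for recalled and novel peptides separately.

Read the percentiles as relative predicted compatibility, since they are not binding probabilities. Beating random sequences shows plausibility, beating shuffled receptors shows receptor dependence, and beating nearest neighbors shows value beyond lookup. Recovery of known test epitopes is stronger evidence, though it will probably be infrequent. Shortlist diverse candidates that score well across seeds and suit the donor's HLA, then test them by multimer staining or activation assays.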